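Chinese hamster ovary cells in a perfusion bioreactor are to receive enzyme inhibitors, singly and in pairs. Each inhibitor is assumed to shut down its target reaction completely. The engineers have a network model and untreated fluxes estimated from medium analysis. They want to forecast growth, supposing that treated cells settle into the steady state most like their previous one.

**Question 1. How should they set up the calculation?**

Minimize the change in each intracellular metabolite's total production, called its turnover. Split reversible reactions into nonnegative directions in both the stoichiometric matrix S and the untreated fluxes w. Define tₘ(v) = Σᵢ max(Sₘᵢ, 0)vᵢ and minimize Σₘ|tₘ(v) − tₘ(w)|, requiring Sv = 0, the flux bounds and zero flux through inhibited steps. The biomass flux is the forecast.

**Question 2. What is wrong with comparing the fluxes directly?**

A reaction written with coefficients ten times smaller carries ten times the numerical flux. Changing it then costs ten times more under absolute differences, or a hundred times more under squared ones. The solver diverts material elsewhere, and an inhibitor can switch between tolerated and lethal. Turnover multiplies coefficient by flux, which cancels this arbitrary weight.

**Question 3. What needs checking afterward?**

Opposing fluxes through one reaction can fake turnover, so prohibit them with binary direction variables if necessary. Find the lowest and highest growth at the optimal distance, and try other equally plausible untreated fluxes. Evidence of accuracy is confined to yeast, so test several forecasts in culture.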